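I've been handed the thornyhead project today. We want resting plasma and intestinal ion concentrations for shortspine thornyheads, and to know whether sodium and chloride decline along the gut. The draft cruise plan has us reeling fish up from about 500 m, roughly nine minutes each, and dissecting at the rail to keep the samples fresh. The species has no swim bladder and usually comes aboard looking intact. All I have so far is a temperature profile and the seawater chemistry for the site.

Fresh samples will tell me what is in the gut at the rail, but what happens during those nine minutes? Being dragged at nearly a metre per second probably drives seawater into the intestine, and that needs no swim bladder. The front would gain Na⁺, Cl⁻ and osmolality while its Mg²⁺ was diluted. I would see exactly the decline we're looking for, and with every fish caught the same way it might be very repeatable.

So the resting estimate has to come from recovered fish. I need to confirm that they survive, then book aerated tanks set to the bottom temperature on my profile. Most fish will go straight in. I'll dissect the rest on deck as the comparison affected by capture.

How long should they rest? Nine days to seven weeks of quiet, cold holding is workable, but I know of no minimum. I'll stagger the dates and look for stable values. Nobody feeds or handles a fish in its final four days, and I'll record gut contents throughout because the deck fish may have eaten.

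Both groups get the same routine: blood, euthanasia, separate segments, solids removed. I'll fit group, segment and their interaction with a random effect for fish.

My check on each animal is whether gut osmolality sits close to plasma. If the anterior fluid is something like 100 mOsm/kg higher, with high sodium and low magnesium, I'll suspect intrusion. I already have seawater Na⁺, so (deck − recovered)/(seawater − recovered) will give me a crude mixing fraction.

I still won't have excluded a real effect of pressure. I can at least examine stress by chasing a few recovered fish through steadily warmer water for nine minutes. That doesn't mimic dragging, and its effect on the gut is untested, so I'd like gut fluid as well as plasma.

If holding fails, I'll report post-capture chemistry and make no claim about resting absorption.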